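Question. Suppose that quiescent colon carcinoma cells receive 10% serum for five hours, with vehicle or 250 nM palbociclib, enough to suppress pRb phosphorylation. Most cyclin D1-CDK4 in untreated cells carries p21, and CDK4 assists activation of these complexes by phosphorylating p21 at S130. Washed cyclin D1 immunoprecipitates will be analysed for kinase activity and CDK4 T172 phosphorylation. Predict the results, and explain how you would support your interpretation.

Model answer. The tempting prediction uses the composition of an untreated population to forecast a treated one. That is safe only if treatment leaves the composition alone. If an enzyme changes partners, its active form can disappear from one subset while persisting in a broader sample. Furthermore, a reversible block is not expected to survive washing.

Here the subset is p21-bound CDK4, and the broader sample is everything attached to cyclin D1. Arguing from S130 that both must decline would make an effective dose appear to have failed.

The actual outcome has to be known from experiment. Neither T172 phosphorylation nor activity falls in the cyclin D1 precipitate, whereas both fall in a p21 precipitate. The inference is that the drug leaves active complexes free of p21. That drug binding weakens p21 association remains a hypothesis.

Since one pull-down cannot speak for the other, I would perform both on each lysate. On two-dimensional gels, I would divide the most acidic CDK4 form by total CDK4, also reporting recovery. Roscovitine throughout stimulation would test whether I can detect a loss of cyclin-bound phosphorylation. Finally, I would deplete p21 and precipitate cyclin D1 from the supernatant, where the active kinase should remain.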